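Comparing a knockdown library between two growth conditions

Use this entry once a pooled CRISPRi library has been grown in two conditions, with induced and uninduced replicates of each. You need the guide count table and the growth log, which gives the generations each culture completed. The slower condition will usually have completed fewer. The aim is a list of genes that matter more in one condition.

1. Plot the longer screen's log2 fold changes against the shorter screen's. A straight trend whose slope equals the generation ratio permits dividing by generations. Otherwise continue, because division makes guides that plateau look condition-specific in every replicate.
2. Convert to counts per million and average each condition's uninduced replicates into a baseline, b. Drop poorly covered guides, whose ratios are unstable.
3. Estimate strain doublings as n = m + log2((x + 0.5)/b), where m is culture generations and x is induced abundance.
4. Put all induced samples in one guide-by-sample matrix and obtain n* from limma's normalizeBetweenArrays(N, method="cyclicloess"). This step removes the curvature, so both conditions must enter together.
5. Compute b × 2^(n* − m), restore the original read totals and round, because DESeq2 needs counts. Keep uninduced counts unchanged.
6. Replot, then test the interaction in ~ condition * exposure against an effect threshold. Code exposure as generations of induction if the slope matches the generation ratio. If it is near one, use induced/uninduced to avoid correcting twice.
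7. Confirm hits individually, since this correction is unbenchmarked and can erase real global differences.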